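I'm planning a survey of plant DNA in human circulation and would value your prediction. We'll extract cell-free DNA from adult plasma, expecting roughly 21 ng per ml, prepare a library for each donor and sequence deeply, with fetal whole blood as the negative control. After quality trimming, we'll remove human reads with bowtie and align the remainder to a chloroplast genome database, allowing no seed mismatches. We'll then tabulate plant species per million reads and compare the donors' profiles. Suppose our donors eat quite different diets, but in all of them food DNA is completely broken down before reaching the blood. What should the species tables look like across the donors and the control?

Standard library preparation and read counting were developed on abundant DNA, typically around a microgram. They silently rely on the sample overwhelming whatever enters from columns, reagents, tubes and air. Plasma offers much less protection, since a millilitre supplies only about 21 ng, and the search concerns a tiny fraction of that. As a rough illustration, 0.2 pg of stray chloroplast DNA in 21 ng is about ten reads per million, or a thousand reads in a library of 100 million. Such traces are realistic because pollen, paper, cotton and food residues are everywhere, and plant cells can carry many chloroplast genomes.

This background need not be uniform. Reagents may contribute some shared species, but individual particles and rare molecules enter tubes by chance and are then amplified. Each library can acquire its own apparent menu. Removing human reads and forbidding seed mismatches will not help, because these are authentic plant sequences. Conserved chloroplast regions can also spread one contaminant across several related species, lengthening the lists.

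Fetal whole blood does not share plasma's vulnerability. Its cells supply tens of micrograms of DNA per millilitre, roughly a thousand times more. Contamination acquired during collection or extraction is diluted accordingly, even if equal masses later go into library preparation. The control could therefore look clean while every plasma sample is contaminated.

Even with complete digestion, the donors' tables will most likely contain low but nonzero plant counts, with some common species and marked differences between individuals, while the control shows few or none. Counts should tend to rise as DNA input falls and may cluster by batch, without reliably following diet. This would look deceptively like dietary DNA in circulation. Distinguishing the two requires several extraction blanks containing about 21 ng of plant-free, fragmented human DNA, independent extractions of each plasma, and evidence that species recur within donors and match their recorded meals.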